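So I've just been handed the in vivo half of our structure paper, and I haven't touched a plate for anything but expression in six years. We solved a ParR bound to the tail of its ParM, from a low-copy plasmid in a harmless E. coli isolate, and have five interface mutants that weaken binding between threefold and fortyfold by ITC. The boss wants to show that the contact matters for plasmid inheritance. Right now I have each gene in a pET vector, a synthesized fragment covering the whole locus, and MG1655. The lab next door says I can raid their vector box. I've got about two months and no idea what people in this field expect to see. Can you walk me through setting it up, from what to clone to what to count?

People will expect a plasmid retention assay. Ask next door for an unstable mini-R1 or mini-F lacking partition and toxin-antitoxin genes. Clone in your whole locus, including its promoter and centromere, and confirm that it stabilizes the vector in MG1655 while you make the five mutants.

Grow three transformants each of wild type, mutants and empty vector with antibiotic, then dilute 1:1,000 daily in plain LB at 37 °C (ten generations each). At 0, 20, 40 and 60 generations, spread 100 µl of a millionfold dilution on plain agar and patch 100 colonies onto antibiotic, including plasmid-free MG1655 as a control.

Plot retention against generations, then loss rate against Kd. Add a western to show that the mutants are expressed normally. Allow three weeks for cloning and three for assays.

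If mutants look normal, also supply both genes from a compatible low-copy vector to a centromere-only plasmid, checking that wild type still stabilizes it. This can expose hidden defects in F's partition system, though yours may differ.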